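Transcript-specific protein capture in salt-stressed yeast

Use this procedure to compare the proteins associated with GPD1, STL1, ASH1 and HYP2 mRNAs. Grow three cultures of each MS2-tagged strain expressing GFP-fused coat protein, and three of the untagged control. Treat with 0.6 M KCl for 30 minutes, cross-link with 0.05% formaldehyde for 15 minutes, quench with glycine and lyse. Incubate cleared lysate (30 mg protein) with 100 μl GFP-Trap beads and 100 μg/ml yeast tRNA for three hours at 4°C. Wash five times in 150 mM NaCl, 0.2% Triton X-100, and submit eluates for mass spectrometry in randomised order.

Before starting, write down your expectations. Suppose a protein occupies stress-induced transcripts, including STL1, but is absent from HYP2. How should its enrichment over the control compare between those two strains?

The beads recover the coat protein, the tagged RNA and whatever accompanies that RNA. STL1 is strongly induced by 30 minutes in salt, so its capture should bring down the protein. The HYP2 strain contains the same protein, but on untagged stress transcripts that are not selectively captured.

Consider whether the protein could move onto HYP2 during the three-hour incubation, since cross-linking is light and the washes are mild. To erase the difference, it would have to leave its original partners and load onto HYP2 about as well as it occupies STL1. Cross-linking and cold limit exchange, while the added tRNA and the large excess of untagged cellular RNA compete for any released protein. Exchange might add a little background, but should not remove the contrast.

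Expect clear enrichment over the untagged control in the STL1 strain, and little or none in the HYP2 strain, where the ratio should be near one (log2 enrichment near zero).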